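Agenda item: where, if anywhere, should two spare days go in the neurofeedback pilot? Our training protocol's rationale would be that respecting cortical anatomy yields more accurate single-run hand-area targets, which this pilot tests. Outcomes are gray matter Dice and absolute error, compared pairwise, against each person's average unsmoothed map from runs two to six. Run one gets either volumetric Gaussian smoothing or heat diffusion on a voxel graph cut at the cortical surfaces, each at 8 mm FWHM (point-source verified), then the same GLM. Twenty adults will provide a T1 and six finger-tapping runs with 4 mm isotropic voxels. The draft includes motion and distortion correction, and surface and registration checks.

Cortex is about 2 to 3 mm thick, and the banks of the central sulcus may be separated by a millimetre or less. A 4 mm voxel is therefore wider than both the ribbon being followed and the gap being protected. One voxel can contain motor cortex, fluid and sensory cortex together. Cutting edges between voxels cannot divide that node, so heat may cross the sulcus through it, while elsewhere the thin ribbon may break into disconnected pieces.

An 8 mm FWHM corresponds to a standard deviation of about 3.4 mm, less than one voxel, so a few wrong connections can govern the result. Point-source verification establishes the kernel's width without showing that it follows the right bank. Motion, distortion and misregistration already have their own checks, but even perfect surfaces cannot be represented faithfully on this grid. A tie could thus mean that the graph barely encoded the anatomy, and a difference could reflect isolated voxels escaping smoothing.

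That last possibility raises a wider question: does equal width mean equal smoothing? FWHM describes spread along the connections that remain. A Gaussian gathers neighbours in three dimensions, whereas diffusion in a ribbon one voxel thick gathers them in roughly two, and so averages fewer voxels. The reference is unsmoothed, and blurring a compact tapping response can cost more accuracy than noise reduction returns. Diffusion could therefore win simply by doing less. That is a risk and not a certainty, but the two drafted conditions cannot distinguish it from a benefit of anatomy.

Spend the two days adding an unsmoothed condition and a Gaussian matched on noise reduction. Pass unit-variance white noise through each person's graph, and take the reciprocal of the output variance as the effective number of voxels averaged. Narrow the Gaussian until its gray matter median matches, accepting that the match is approximate for spatially correlated real noise. Score both additions with the same GLM and reference. Base the protocol on anatomy only if diffusion beats both, and otherwise use the better of the simpler options.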